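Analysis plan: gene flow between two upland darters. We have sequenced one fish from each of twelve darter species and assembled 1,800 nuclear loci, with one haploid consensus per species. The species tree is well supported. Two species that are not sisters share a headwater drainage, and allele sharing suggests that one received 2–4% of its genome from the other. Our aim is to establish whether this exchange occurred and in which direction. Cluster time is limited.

The economical choice would be a bpp run on the pair and one sister species. We will not rely on it, because with one sequence per species, a weak event's verdict can reverse when species or other events are added.

1. We will time a pilot and start twelve-species, fixed-tree runs on random halves of the loci.
2. We will fit candidate major events elsewhere in both directions, including ancestral and sister pairs, using `thetamodel = linked-msci`.
3. We will test the focal event in several triplets and in five-species sets containing the lineages involved in those events.
4. **Five- and twelve-species sets will be fitted both with and without the major events.**
5. With a uniform prior on introgression probability φ, we will tabulate φ, its interval and B ≈ Prior(φ<ε)/Posterior(φ<ε) for each direction, at ε=0.01 and 0.001. B>100 means support, and B≤0.01 means rejection.

We will claim introgression only if support persists throughout, including with all twelve species. Conflict will be reported as unresolved, since the limited evidence does not establish which analysis deserves trust.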